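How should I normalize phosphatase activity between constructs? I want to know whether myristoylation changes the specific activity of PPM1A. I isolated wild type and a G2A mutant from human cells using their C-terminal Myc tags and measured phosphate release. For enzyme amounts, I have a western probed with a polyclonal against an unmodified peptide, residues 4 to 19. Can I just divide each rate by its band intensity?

Get your denominator from an anti-Myc blot. An antiserum against that region may hardly recognize myristoylated protein, even on a denaturing blot and even though its peptide excludes Gly2. Your wild-type band could represent just an unmodified minority. Dividing by it would inflate wild-type specific activity and could create the very effect you are testing for.

Support for this masking is slim, so check whether your serum does it. Confirm by intact mass that wild type is essentially fully myristoylated, 210 Da above its unmodified mass. Run serial dilutions of both preparations and probe with each antibody. Using bands in the linear range, calculate r as the wild-type peptide/Myc signal ratio divided by the same ratio for G2A.

If r is about one, your existing normalization stands. If it is near zero, the serum is reporting unmyristoylated enzyme and cannot measure the total. The distant Myc epitope should be unaffected, so rate divided by Myc signal serves in either case.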